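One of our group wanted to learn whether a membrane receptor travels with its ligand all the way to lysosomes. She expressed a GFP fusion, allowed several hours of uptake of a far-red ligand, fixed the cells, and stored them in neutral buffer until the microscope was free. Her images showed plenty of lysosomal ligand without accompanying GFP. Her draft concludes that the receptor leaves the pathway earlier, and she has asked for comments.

The draft needs one more experiment, which is to look for GFP after permeabilization at neutral pH. The fraction of EGFP that fluoresces is approximately 1/(1 + 10^(6 − pH)), so less than a tenth is visible in an acidic lysosome, while dyes such as Alexa 647 remain bright. Even a cytosolic tag can meet acid after sorting into intraluminal vesicles. Fixing and storing cells in neutral buffer cannot be trusted to remove this imbalance.

She should proceed as follows.

1. Pulse cells with fixable dextran for one hour and chase for six. Run the ligand uptake in parallel dishes, alongside untransfected and no-ligand controls.
2. Fix with 3.4–4% paraformaldehyde for 15 minutes.
3. Give half the dishes 0.25 mg/mL saponin in neutral PBS for 20 minutes at room temperature, leaving the rest unpermeabilized. This is the decisive step.
4. Stain the saponin-treated dishes for LAMP-1. Image all dishes in neutral buffer without changing acquisition or display settings.
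5. Compare background-subtracted GFP within dextran-positive compartments throughout. Using LAMP-1 for just one set would add late endosomes, where GFP may survive better.

If saponin reveals GFP, the tag was delivered and concealed, and the no-ligand dishes will show whether ligand caused the delivery. If nothing appears, the tag may have been digested, so she should try anti-receptor staining and lysosomal protease inhibitors. She should write "not detected" and specify whether cells were permeabilized.

She should also track total receptor for 24 hours by immunoblotting or flow cytometry, with a probe that does not compete with ligand. Falling levels support degradation, but steady levels do not rule out delivery.

The evidence for unmasking is narrow and qualitative, and residual acidity remains only a plausible explanation, which makes her own matched comparison important. For live imaging, an acid-tolerant tag such as mCherry would serve her better.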